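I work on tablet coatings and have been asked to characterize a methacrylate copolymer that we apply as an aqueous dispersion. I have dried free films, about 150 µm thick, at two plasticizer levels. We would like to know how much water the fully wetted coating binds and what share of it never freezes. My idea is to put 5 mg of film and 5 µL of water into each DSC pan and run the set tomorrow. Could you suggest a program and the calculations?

Move the run back a week and put the films in water today. With acrylic latex films, wetting in the pan and measuring soon afterward can miss up to about half the bound water, including the entire freezing bound signal. This happens despite thermal cycling, probably because the water needs days to work inward. You could wrongly conclude that none of your bound water freezes.

1. Cut pieces with the same thickness and curing history, and note each dry weight. Leave them covered with ample deionized water for seven days at room temperature.
2. Blot and weigh spares every day. Should their weight still be rising at the end, quote your results as applying to that immersion time.
3. Transfer each wet piece to a hermetic pan and seal it. Subtract its dry weight from its loaded weight to get total water.
4. Run heating, cooling and heating ramps at 5 °C/min over −60 to 60 °C. Use the cooling ramp that follows, since free and freezing bound water melt together on heating.
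5. Integrate the free-water spike, expected near −20 °C, and the colder bound-water signal, expected around −40 to −50 °C. Count both parts of a split signal.
6. Divide each heat by the crystallization enthalpy to get a mass, and say which value you chose. The conventional 334 J/g overstates total bound water, as supercooled water gives off nearer 290 J/g at −20 °C.
7. Subtract free water from total water for total bound water. Subtract freezing bound water from that for the nonfreezing portion, and express each per gram of dry polymer.

This approach comes from a narrow range of acrylics, so your timing and peak positions may differ. Confirm that bound water broadly follows weight gain, and soak longer if the cold peak is absent. Also redry a soaked spare, because any leached plasticizer would distort your mass balance.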